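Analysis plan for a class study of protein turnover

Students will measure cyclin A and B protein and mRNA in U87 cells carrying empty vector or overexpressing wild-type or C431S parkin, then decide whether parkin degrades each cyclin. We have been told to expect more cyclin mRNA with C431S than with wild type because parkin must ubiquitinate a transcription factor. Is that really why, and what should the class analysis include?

That explanation is only possible. The substitution might instead damage parkin's transcriptional function directly. Either way, C431S impairs repression, so protein recovery will not count as proof of degradation.

We will add wild-type parkin bearing an N-terminal nuclear export signal and confirm redistribution by imaging and fractionation. Because this fusion is much less abundant, we will titrate wild type to match. The fusion represses neither transcript and lowers only cyclin B protein. If matched wild type still lowers both transcripts and proteins, students will pursue transcription for cyclin A and measure ubiquitination and half-life for cyclin B.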